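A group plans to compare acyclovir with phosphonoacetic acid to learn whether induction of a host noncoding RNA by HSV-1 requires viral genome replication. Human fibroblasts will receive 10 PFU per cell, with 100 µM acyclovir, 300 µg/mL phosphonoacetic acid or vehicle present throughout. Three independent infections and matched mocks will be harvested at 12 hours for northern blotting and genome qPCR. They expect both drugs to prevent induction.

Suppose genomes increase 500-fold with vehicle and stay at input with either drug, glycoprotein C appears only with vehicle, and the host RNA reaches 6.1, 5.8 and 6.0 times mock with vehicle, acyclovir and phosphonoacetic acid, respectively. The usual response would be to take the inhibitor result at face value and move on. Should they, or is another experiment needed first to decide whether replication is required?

Before accepting a result that contradicts the prediction, we should ask whether replication was really blocked. Too little drug could allow enough synthesis to trigger induction. Here, though, genomes stay at input while rising 500-fold with vehicle, and glycoprotein C, whose expression depends strongly on replication, disappears. We cannot exclude a trace of synthesis, but removing essentially all amplification left induction intact.

Too much drug could instead stress the cells and induce the RNA independently. We would then need a nucleoside analogue and a pyrophosphate analogue each to replace the lost viral effect almost exactly. That is implausible, and the matched mocks provide the comparison for drug effects alone.

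What about the multiplicity? At a very low dose, inhibitors would prevent spread and could reduce induction simply because fewer cells were infected. At a high dose, incoming genomes may supply enough viral product to hide a contribution from amplification. At 10 PFU per cell we infect nearly every cell, which is what we need to test a requirement. Replication might help at lower doses, but that is a separate question.

Timing works similarly. A very early harvest could precede any effect of replication, while a late one could let a delayed response catch up. By 12 hours the vehicle cultures have clearly replicated, and even if the treated cultures caught up, they did so without genome amplification. Likewise, a compressed northern signal might conceal a modest difference between infections, but it could not create a sixfold rise over mock.

We can therefore take the result at face value with high confidence. They should report that induction does not require viral genome replication under these conditions and move on without another experiment.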